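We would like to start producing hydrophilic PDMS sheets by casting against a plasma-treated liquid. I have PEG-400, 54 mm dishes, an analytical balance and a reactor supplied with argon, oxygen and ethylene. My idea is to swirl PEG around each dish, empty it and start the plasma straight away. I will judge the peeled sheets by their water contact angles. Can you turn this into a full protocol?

The angle you will measure comes from a skin that the plasma forms on the PEG and the silicone carries away when peeled. On briefly drained liquid deeper than about 50 μm, that skin is incomplete, and the sheet reads near 115°, like ordinary PDMS. The essential change to your plan is an hour of draining under vacuum.

1. Activate each dish with Ar/O2 plasma so that the liquid spreads, and record its mass.
2. Add 2.5 g of PEG-400. Hold the dish under vacuum for 60 minutes, with its opening facing down at about 35°.
3. Weigh again. Depth in micrometers is 10 times the PEG mass in milligrams, divided by both the floor area in cm² and the density, 1.123 g/cm³. Expect 15–25 μm, and keep draining anything above 30 μm.
4. Run argon plasma at 50 W for 10 minutes.
5. Deposit about 200 nm of ethylene plasma polymer at 16 sccm and 30 W, using 0.2 mbar for 1 minute and 0.1 mbar for 9 minutes.
6. Repeat the argon treatment for 15 minutes.
7. Confirm that the skin is closed and matte. Cast the PDMS, cure, peel, rinse and measure, expecting about 20° or less.

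Shallow liquid may let the skin's wrinkles rest on the dish floor, or the vacuum may remove gas or water that disturbs the skin. Neither explanation is confirmed, and this protocol works under both. Just dispensing less PEG may not be enough, so retain the vacuum step.

These settings are not established across reactors, so take one dish through to a contact angle before filling your chamber. Strong wetting lasts at least a week but fades over months. Schedule production close to use, and allow the full draining hour for every batch.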